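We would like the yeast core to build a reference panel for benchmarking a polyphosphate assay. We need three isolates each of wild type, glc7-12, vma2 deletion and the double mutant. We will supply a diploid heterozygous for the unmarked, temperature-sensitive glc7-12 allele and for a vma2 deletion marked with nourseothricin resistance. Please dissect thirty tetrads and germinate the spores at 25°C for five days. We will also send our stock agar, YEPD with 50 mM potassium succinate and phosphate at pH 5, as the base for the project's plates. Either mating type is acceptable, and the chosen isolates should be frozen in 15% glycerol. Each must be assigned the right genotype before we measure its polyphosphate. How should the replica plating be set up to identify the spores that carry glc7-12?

The usual test is to replicate at 25°C and 37°C and call every spore that fails at 37°C glc7-12. That assumes nothing else in the cross impairs growth when hot. Here, vma2 deletion cells grow slowly and tolerate stress poorly, so a single mutant could be mistaken for a double.

Your pH 5 agar supports cells lacking the vacuolar ATPase, but does not guarantee their growth at 37°C. It also raises the opposite risk. Temperature sensitivity depends on the medium, and Glc7 participates in ion homeostasis, so acidity or added potassium might let glc7-12 grow and be scored as wild type. The buffer is too dilute for classic osmotic rescue, but that does not exclude a pH or ion effect. Using only ordinary YEPD would avoid this while further handicapping the deletion spores.

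Segregation helps resolve both problems. Nourseothricin-sensitive spores have intact VMA2 and can be scored on ordinary YEPD, and each complete tetrad should contain two glc7-12 spores. If both drug-sensitive spores grow hot, both resistant spores are doubles. If neither grows, both resistant spores are vma2 singles. If only one grows, exactly one resistant spore is a double.

I would therefore germinate on your stock agar, then replicate lightly onto both stock agar and ordinary YEPD at 25°C and 37°C, plus a nourseothricin plate at 25°C. Read them daily for three days, allowing longer for slow growers. Score glc7-12 in the drug-sensitive spores on ordinary YEPD, and choose resistant isolates from tetrads where segregation fixes their genotype.

Include wild-type and both single-mutant controls on every plate, which will also reveal whether acidic agar weakens the drug. Sequence the GLC7 mutation site in the twelve chosen isolates before freezing. I expect thirty tetrads to suffice if the double is viable. I cannot predict whether your agar masks glc7-12, but I am confident in genotypes assigned this way.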